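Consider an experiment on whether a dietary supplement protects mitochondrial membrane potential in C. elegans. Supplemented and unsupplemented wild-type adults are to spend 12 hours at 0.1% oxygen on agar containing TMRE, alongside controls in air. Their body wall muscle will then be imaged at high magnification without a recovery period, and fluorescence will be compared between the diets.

The telling detail is TMRE staining during severe hypoxia, which yields puncta even in wild type. In muscle, nearly all coincide with mitochondrial protein aggregates. Whether they report potential is unknown, so both keeping and discarding them could mislead.

Count them blind and, if they are common, compare diets with and without them using uniform settings. Report both analyses if they agree. Otherwise, uncouple hypoxic animals with FCCP, verifying that ordinary staining collapses. Persistence justifies trying exclusion. Disappearance may indicate genuine signal, so present both results and leave protection undecided.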